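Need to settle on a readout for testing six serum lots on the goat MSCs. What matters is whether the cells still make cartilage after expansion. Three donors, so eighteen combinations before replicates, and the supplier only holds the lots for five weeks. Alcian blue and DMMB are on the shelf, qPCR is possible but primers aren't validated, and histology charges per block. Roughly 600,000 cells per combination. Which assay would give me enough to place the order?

Use DMMB on 21-day pellets, then confirm the best two lots with a little histology. Pellets test whether the cells can build tissue, whereas monolayer Alcian blue can look good in cells that can't. Validating goat primers would eat time you don't have.

Expand each donor in each lot for about two passages, recording doublings, and include your current serum as a benchmark if you can. From each 600,000 cells, make four pellets of about 140,000 in polypropylene V-bottom plates, spun at 500 g for five minutes. Induce them all in the same serum-free medium so that only the expansion serum differs. High-glucose DMEM with ITS+, pyruvate, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 40 µg/mL proline and 10 ng/mL TGF-β3 is standard, changed three times weekly. I'd skip uninduced controls, since you are comparing lots.

Photograph the pellets, fix one and digest three in papain overnight at 60 °C. Read DMMB promptly at 525 nm against chondroitin sulphate, using dye at pH 1.5 to limit interference from DNA. GAG per pellet is enough for ranking, though DNA is a useful addition. Compare lots within each donor, because donor differences may swamp serum effects.

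For the two finalists, embed the three donors' pellets together in mapped positions and stain with safranin O, adding collagen II if offered. That costs only two blocks. A touch of eosin makes the pellets easier to find during embedding.

Allow ten days for expansion, 21 for induction and four for readouts, and book the histology now. If expansion runs slowly, harvest everything at day 14, which is usually enough to rank lots. If the slides are late, order on DMMB and pellet appearance.

Buy the lot that does well in all three donors with acceptable growth. Where lots differ by less than the replicate scatter, let cell yield and price decide.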